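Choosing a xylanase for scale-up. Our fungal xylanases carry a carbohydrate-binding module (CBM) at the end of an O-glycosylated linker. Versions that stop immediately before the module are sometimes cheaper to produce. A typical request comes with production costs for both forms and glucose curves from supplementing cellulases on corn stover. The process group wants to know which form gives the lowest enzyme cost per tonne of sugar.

1. Add a linker-free candidate, made in the same host, before costing anything. A leftover glycosylated linker can raise the required dose severalfold despite normal activity on xylan, so the submitted pair may omit the cheapest option.

2. End this candidate a few residues after the final catalytic helix, before the linker. Closer trimming may destabilize it.

3. Assay well below the lowest of the three melting temperatures, extending the shortest form if it is unstable. Otherwise, unfolding distorts the costs.

4. Titrate all three over at least a hundredfold molar range with cellulases fixed. Use process solids, because the CBM's advantage can fall as solids rise.

5. Interpolate the dose D reaching the target yield at the process time. Repeat for nearby targets and estimate errors, since flat curves magnify noise.

6. Report D(linker-free)/D(full-length) as the net value of module plus linker. Check D(linker-retaining)/D(linker-free) for a penalty every time, because experience elsewhere is inconsistent. A value clearly above one indicates a penalty.

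7. Multiply each D, in moles per tonne of sugar, by that form's cost per mole, and choose the lowest.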